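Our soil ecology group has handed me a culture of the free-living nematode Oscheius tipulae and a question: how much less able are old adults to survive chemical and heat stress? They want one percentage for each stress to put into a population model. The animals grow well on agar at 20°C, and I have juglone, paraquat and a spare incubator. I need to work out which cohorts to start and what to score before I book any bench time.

Most people would set first-day adults against one old group and call the difference aging. That assumes resistance only goes down. In C. elegans it can rise first, far enough on juglone that the youngest adults survive worse than old ones. The peak depends on the stressor and conditions, and results differ between labs, so for my species I'll treat its timing as unknown. A baseline taken before the peak would give the modelers too small a loss, or even the wrong sign.

The age series is therefore where my effort belongs. I'll pilot staggered, synchronized cohorts that reach days 1, 3, 5, 8 and 12 together, with at least three biological replicates of 20 animals per age in each assay.

The C. elegans recipe is the first thing to try, with doses adjusted if deaths come too quickly or slowly to separate the ages. That means 25 µM FUdR from adulthood to prevent internal hatching, followed by three plate assays in parallel. I'll score fresh 240 µM juglone every hour, 2 mM paraquat with 25 µM FUdR every day, and 37°C heat every hour for 8 hours.

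I'll also repeat days 1 and 2 without FUdR on juglone and heat, because the drug can improve heat survival in C. elegans. If it reorders my ages, I'll report the two conditions separately.

The hourly counts go into repeated measures ANOVA and the paraquat deaths into a log-rank test. Then I'll compare the three age rankings. Day 1 stays as the reference wherever it sits at the top, and any curve that hasn't turned down by day 12 gets an older cohort.

I'll start the oldest cohort this week. For each stress, the modelers will get 100 × (1 − oldest median survival ÷ peak median survival), using the peak from that stress's own series.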